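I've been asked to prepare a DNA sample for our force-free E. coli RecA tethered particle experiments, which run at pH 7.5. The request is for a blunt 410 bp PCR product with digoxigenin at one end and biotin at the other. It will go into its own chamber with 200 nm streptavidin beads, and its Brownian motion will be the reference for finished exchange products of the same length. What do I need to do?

A short blunt duplex causes trouble when a RecA filament has to react with it. Used as the anchored target in a force-free assay, it gives few stable tethers, which is why such targets usually get single-stranded tails.

This molecule has a different job. It already carries both labels, so the bead attaches directly through biotin and the other end binds the surface. No filament has to capture it, and its efficiency as an exchange target never enters the measurement. What I need is something that moves like a finished product, and that means a complete duplex of the same length. Leaving its ends single-stranded would make it a worse match.

So I'll amplify the 410 bp fragment with one digoxigenin primer and one biotin primer, then gel-purify it. I'll apply it sparsely to a BSA-blocked anti-digoxigenin surface, add the beads and wash out the unbound ones. Then I'll record in the buffer and at the camera settings we use for scoring products, and hand over the distribution of Brownian motion as the reference.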